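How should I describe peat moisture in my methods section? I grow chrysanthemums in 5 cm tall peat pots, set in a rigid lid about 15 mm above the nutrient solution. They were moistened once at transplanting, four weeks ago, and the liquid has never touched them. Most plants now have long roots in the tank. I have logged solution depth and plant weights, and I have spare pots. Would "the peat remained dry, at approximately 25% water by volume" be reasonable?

Check before writing that, because some pots could be three times as wet. Wet roots hanging side by side cling together, and solution climbs between them. Across your gap, a bundle of only three can keep peat above 70%, even if it dried before the roots arrived.

Use a mirror to look under the lid, as raising the plants can create bundles. Score each pot as having no roots in the liquid, separate roots, or an unbroken wet bundle. Weigh the peat from several of each, oven dry it and reweigh it. Volumetric moisture in percent is 100 × grams lost / pot volume in cubic centimetres.

Report the gap, pot height, and each class's share and moisture, stating whether roots formed a capillary connection. Sample your next batch just after transplanting too, since today's values cannot describe that stage.

Evidence for the typical percentages is sparse, and long roots do not guarantee wicking. To confirm it, tease apart a few bundles and see whether their pots dry compared with the rest.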